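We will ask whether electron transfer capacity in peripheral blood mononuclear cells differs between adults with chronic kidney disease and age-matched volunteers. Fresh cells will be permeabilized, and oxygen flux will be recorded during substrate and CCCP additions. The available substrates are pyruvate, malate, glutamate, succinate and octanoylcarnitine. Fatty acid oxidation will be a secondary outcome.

The primary outcome will be the stable uncoupled flux on pyruvate, malate, glutamate and succinate, reported as capacity on those substrates. Octanoylcarnitine will not be added after CCCP, because it may lower respiration in these cells and make an all-substrate endpoint an underestimate.

A parallel, coupled chamber will receive 1 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c sequentially. The rise from the low-malate plateau to the final plateau will define fatty acid oxidation. Both outcomes will be compared between groups per million cells.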